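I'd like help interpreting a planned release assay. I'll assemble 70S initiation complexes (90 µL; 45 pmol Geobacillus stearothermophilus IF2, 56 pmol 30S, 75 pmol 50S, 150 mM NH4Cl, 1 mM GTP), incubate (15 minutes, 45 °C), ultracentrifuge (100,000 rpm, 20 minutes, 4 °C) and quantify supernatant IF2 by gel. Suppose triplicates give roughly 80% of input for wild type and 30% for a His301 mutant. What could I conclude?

A wrong conclusion would most plausibly originate in the spin, since a supernatant gel cannot show why IF2 disappeared. Free IF2 sediments at roughly 4–5 S and would move about 1–2 mm in a small rotor, enough to lose some from 90 µL. However, 80% wild-type recovery limits that shared loss to about 20%, far short of the mutant's 70%. Conversely, dissociation during the spin could inflate apparent release, but ribosomes pellet within minutes in the cold, and preferential loss of wild type would still mean that the mutant binds more persistently.

Mutant-specific aggregation could also mimic retention. About half the input would need to become insoluble, which is unlikely for a point mutant of a thermophilic protein at 45 °C. A ribosome-free spin would check this directly.

The likeliest conclusion is therefore that wild-type IF2 is largely released, whereas the His301 mutant remains substantially ribosome-bound, with roughly 50 percentage points more retained. This fits the role of the conserved switch II histidine in GTP hydrolysis and subsequent factor release. The endpoint does not give a release rate or establish defective hydrolysis, which would require a GTPase measurement.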